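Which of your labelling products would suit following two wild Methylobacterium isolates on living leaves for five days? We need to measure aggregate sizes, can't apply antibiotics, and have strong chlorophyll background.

I don't have a product range of my own, but I'd use bright, constitutively expressed fluorescent proteins inserted into the chromosome. These need antibiotics only during construction, whereas dyes dilute with division and would undersize your aggregates well before day five.

My first pair would be mTurquoise2 and mScarlet-I. On a confocal, excite them sequentially at about 440 and 561 nm, collecting roughly 460 to 500 and 575 to 620 nm. That avoids most chlorophyll emission, which you can record separately above 660 nm. If you lack a suitable blue laser or the leaves glow in the cyan channel, use mNeonGreen with 488 nm excitation instead. Check uninoculated leaves and unlabelled isolates before choosing.

Mini-Tn7 delivery is convenient where it works, but success varies among wild isolates. The alternatives are allelic exchange at a neutral site if you have genome sequences, or mini-Tn5 if you don't, screening several independent insertions. Addgene is a good place to look for vectors. Choose a promoter that is strong in Methylobacterium, such as PmxaF, and confirm brightness on leaves. If a single copy is too dim, try a Methylobacterium-compatible plasmid, after measuring retention over five days without selection.

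Before the main experiment, build each isolate in both colours and compare each labelled strain with its parent for growth and leaf colonisation. A construct can make one isolate clump while leaving another unchanged, which counts can miss. That may not happen in Methylobacterium, but aggregate size is your readout, so image all four singly beside their parents, using the same spectrally separate stain. Pair only versions that aggregate like their parents, and if all four pass, swap the colours in one trial.

For sizing, take z-stacks with a 40x water objective, keep settings and threshold rules fixed, and sample random fields on several plants. Mounting in water can move cells, so use separate leaves at each time point, or a long working distance dry objective to revisit the same aggregates.

If the isolates can't be modified, FISH on leaves harvested daily is the fallback, provided probes can distinguish them, though you lose live tracking.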